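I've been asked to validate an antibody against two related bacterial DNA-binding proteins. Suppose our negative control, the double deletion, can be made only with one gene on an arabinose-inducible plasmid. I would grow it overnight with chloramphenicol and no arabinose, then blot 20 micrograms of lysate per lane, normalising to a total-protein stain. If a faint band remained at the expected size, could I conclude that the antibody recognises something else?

Unequal loading is the obvious complaint, and the stain takes care of it. I'm less comfortable that my supposed blank contains a source of the thing being detected, kept only because it was needed to make the blank. That history tells me what could be recovered under one set of conditions. It doesn't tell me what can live, and a silenced source is seldom entirely silent.

The faint band could therefore be real target from the uninduced plasmid, and I could discard a specific antibody for doing its job. I can't explain the construction difficulty, and the thin precedent for healthy cured strains doesn't settle this pair.

I should try for a true null before accepting a depleted control. I'll freeze the strain, then passage three cultures in rich medium without chloramphenicol or arabinose, at 1:1,000 each day. Replica plating should reveal any sensitive clones, and I'll check the earliest by PCR, including primers inside the supplied gene.

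I'll sequence the parent, intermediate and cured clones, since a mutation acquired during construction would be in every clone. If one turns up, I'll express the intact gene to see whether growth suffers, and disrupt it in the parent to see whether the blot changes. Given a healthy, unsuppressed null, I'll judge the antibody on that lysate, beside plasmid-free wild type and single mutants grown without drug or inducer.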